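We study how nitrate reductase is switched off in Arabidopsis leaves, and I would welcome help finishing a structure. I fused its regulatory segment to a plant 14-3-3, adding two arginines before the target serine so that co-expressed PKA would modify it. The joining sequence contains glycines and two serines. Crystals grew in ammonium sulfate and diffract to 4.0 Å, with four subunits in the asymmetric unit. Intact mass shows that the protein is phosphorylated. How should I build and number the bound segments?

Let the connection to the folded protein determine the numbering. PKA can apparently modify a linker serine that has arginines just after it, and that stretch can lie backwards in the groove. At 4.0 Å, a borrowed consensus model could look acceptable while being reversed and about five residues out of register.

Start by listing all serines and threonines in the tail, with any arginines two or three positions before or after them. Pay particular attention to the two linker serines. Inspect maps calculated before adding peptide, because your sulfate could explain an isolated peak in the pocket.

Spend most of your effort on the tether. Generate symmetry mates and find the conserved C-terminal tryptophan of each nearby subunit, since the tail may come from another dimer. Measure from its alpha carbon to that of the bound residue, and discard any pairing that exceeds about 3.5 Å times the number of positions between them. A short gap does not eliminate your intended serine, because the chain may loop. Follow the connecting density, note which end of the groove it enters, and count how many residues fit. If the path is continuous and cannot hold enough to reach your target, suspect the linker.

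Build the surviving candidates both ways round and refine them under identical settings. Judge omit density, connectivity, geometry and bulky side chains separately in all four grooves, as their occupants may differ. Wherever the models tie, retain only supported backbone and phosphate and state the ambiguity.

Use the intact mass to count phosphates and peptide mapping to locate them. Even a phosphorylated target serine need not be the bound one. The stronger experiment is to change both linker serines to glycine or alanine and see whether the density changes. Keep serine and threonine out of later linkers.

Your intended site may well be right. Reversed binding rests on limited low-resolution evidence, and nobody knows how common it is.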